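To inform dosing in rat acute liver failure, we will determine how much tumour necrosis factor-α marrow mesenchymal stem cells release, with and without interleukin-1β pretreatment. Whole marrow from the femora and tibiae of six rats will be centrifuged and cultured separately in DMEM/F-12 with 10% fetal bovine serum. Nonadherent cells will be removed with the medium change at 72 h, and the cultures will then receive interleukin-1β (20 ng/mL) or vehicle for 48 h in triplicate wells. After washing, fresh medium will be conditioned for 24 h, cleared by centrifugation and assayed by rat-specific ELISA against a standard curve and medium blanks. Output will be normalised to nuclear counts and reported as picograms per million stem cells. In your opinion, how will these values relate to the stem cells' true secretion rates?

The ELISA measures tumour necrosis factor-α from every cell in the well, so the first question is what the preparation retains. Centrifugation pellets essentially all marrow cells, and plastic holds monocytes and macrophages as well as stromal cells. Mesenchymal stem cells start out very rare, roughly one per ten thousand to one hundred thousand nucleated cells. One medium change at 72 hours, without passaging or sorting, leaves small stromal colonies among many myeloid cells, and three more days will not remove them.

That contamination matters because macrophages are major producers of this cytokine, whereas mesenchymal stem cells generally release little. If macrophages secreted roughly a hundred times more per cell, even 1% contamination would supply about half the signal. Here they could easily be a large fraction or the majority of cells. Counting their nuclei enlarges the denominator, but this only yields an average for the mixture and does not recover the stem cell rate.

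The reagents can add to the problem. Attachment to plastic and trace endotoxin in serum or recombinant protein can activate macrophages, while interleukin-1β can affect both populations and their proportions. The vehicle comparison therefore cannot assign a pretreatment effect to stem cells. Medium blanks will not help, since the cytokine is real and made in the wells. Carryover of interleukin-1β itself is a minor concern after washing and with a specific ELISA.

The reported values will most likely overestimate true stem cell secretion, possibly many times over, and mainly reflect macrophages, so they should not guide dosing. The cultures should first be expanded to about passage three or depleted of CD45- and CD11b/c-positive cells, then confirmed by flow cytometry to be CD90- and CD29-positive with negligible myeloid content. Repeating the assay on the preparation actually intended for injection will probably give much lower values, perhaps near the detection limit.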